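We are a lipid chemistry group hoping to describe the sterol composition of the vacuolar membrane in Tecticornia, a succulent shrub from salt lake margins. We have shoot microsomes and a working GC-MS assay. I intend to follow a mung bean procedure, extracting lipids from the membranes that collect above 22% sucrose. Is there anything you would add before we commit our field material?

The mung bean procedure treats the lightest band as tonoplast, but it loses any vesicles denser than about 1.09 g/mL. In your plant's relative Salicornia bigelovii, shoot tonoplast is estimated at 1.11–1.13 g/mL, roughly 26–31% (w/w) sucrose. You could therefore get an excellent chromatogram from a band containing little of your target. Whether Tecticornia behaves alike is uncertain, so spend one aliquot finding out.

Separate it on a linear 20–45% sucrose gradient (100,000 × g, 14 hours, 4°C). Determine the density of about twelve equal fractions by refractometry, and immunoblot each for V-ATPase to see where the bulk of the tonoplast lies. Probe also for P-type H⁺-ATPase, PsbA, and endoplasmic reticulum and mitochondrial proteins. Watch the first of these closely, because plasma membrane is rich in sterols.

For the remaining material, choose two sucrose concentrations that closely enclose the V-ATPase peak and extract the membranes trapped between them. Report marker recovery and contamination with your sterol profile.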